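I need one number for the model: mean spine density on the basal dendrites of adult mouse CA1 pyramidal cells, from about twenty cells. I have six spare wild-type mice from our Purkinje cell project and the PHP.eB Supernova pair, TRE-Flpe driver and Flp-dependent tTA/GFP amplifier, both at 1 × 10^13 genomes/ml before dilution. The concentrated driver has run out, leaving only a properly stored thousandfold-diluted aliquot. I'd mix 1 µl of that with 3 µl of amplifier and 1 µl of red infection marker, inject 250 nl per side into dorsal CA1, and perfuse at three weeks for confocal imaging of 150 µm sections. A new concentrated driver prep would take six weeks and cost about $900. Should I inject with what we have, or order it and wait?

A thousandfold dilution sounds crippling, so I would start with what reaches the tissue. Your aliquot is at 1 × 10^10 genomes/ml, and the mix dilutes it another fivefold. Each 250 nl injection therefore delivers about 5 × 10^5 driver genomes alongside 1.5 × 10^9 amplifier genomes. Only a small fraction of those drivers will produce a labelled cell, but you need just twenty cells from twelve hippocampi, and you need them well separated.

Would those cells be too dim for spines? In this system, a little leaky Flpe switches on the amplifier, whose tTA then drives further expression. Driver dose mainly sets how many cells light up, while brightness depends largely on the abundant amplifier. Concentrated driver could well give you overlapping basal dendrites, and you would probably end up diluting it.

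The aliquot differs from fresh stock in having been stored dilute, where adsorption can lower the titre. It was stored properly, though, and a modest loss would mainly mean fewer cells. The move from cerebellum to CA1 could also change labelling density, but that uncertainty would apply to a new prep too. PHP.eB's dependence on mouse strain concerns crossing the blood-brain barrier, which direct injection bypasses. Three weeks is a normal expression time, and your red marker will help distinguish a missed injection from scarce driver activity.

Waiting would thus cost six weeks and $900 without fixing any evident problem. Inject with what you have. I am fairly confident you will get enough bright, isolated cells, although the exact number is hard to predict. Do two mice first and look at three weeks, so that you can adjust the driver share for the other four if needed, and still draw your twenty cells from several animals.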